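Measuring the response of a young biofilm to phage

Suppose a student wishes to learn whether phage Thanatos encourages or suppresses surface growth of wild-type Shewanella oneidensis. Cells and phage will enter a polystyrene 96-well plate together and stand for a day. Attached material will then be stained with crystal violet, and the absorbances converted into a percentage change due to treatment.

A percentage change depends as much on the reference wells as on the treated ones. Heat-inactivated stock seems the natural reference, but it appears to increase attached biomass during the first day in this system, for unknown reasons. A raised reference shrinks a real gain and can even turn it into an apparent loss. Laboratories differ in what they find with heated stock, so the following procedure tests it as a treatment and uses plain medium as the reference.

1. Heat a portion of the stock at 75°C for 60 minutes, and confirm that it produces no plaques.
2. Dilute live stock to about 10^6 PFU per 10 µL. Dilute the heated portion identically.
3. Seed replicate wells with 200 µL of culture at an OD600 of 0.15. Reserve cell-free wells as blanks.
4. Add 10 µL of live stock (P), heated stock (H) or plain medium (U).
5. Incubate without shaking for 24 hours. Rinse, stain, wash, dissolve the bound dye and read all wells alike.
6. Subtract the blank and average each group. Calculate P/U and H/U. The percentage change is 100 × (P/U − 1).
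7. Complete three independent experiments, calculating the ratios within each.

Expect live stock added at inoculation to raise wild-type biofilm by about half. This is the response to the entire preparation, including any host DNA, debris and spent medium. A claim about infection itself requires a further group given phage-free lysate or purified phage.

Report both ratios, and use H/U to settle the presentation. When it is consistently near one, either reference is acceptable. When it is not, show live phage against both references and take the main percentage from the plain-medium wells.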